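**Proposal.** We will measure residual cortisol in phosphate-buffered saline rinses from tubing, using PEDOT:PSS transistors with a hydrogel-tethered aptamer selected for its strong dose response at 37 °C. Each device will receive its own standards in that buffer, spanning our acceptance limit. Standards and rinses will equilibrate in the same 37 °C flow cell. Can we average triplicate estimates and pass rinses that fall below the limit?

**Review.** Variation between devices would be most readers' first objection, but individual calibration answers it.

I also considered whether a low reading could conceal cortisol, since indirect tests fail when their reporting step does. Faecal cultures, for example, can stay negative in mice whose guts remain colonised, though the reason is unknown. These sensors probably require the aptamer to alter its shape, and temperature can suppress or flip their output despite binding.

For that to mislead, samples must be read in a silent temperature range or under different conditions from the standards. Here the aptamer responds strongly at 37 °C, and standards and rinses share that temperature and buffer. Cortisol in a rinse will therefore register as it does in a standard.

The analysis is sound. Convert each reading with its device's curve, average the three estimates, and apply the acceptance limit as proposed.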